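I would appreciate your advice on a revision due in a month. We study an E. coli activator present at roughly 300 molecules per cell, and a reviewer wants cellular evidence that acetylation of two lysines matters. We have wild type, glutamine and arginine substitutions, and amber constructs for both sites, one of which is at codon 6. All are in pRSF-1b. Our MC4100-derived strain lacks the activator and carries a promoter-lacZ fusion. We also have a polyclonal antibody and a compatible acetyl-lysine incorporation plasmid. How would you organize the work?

I would spend the first few days on an IPTG titration of your present constructs. With no DE3 prophage in your strain, it is natural to expect that they all need a new promoter. In fact, a high-copy T7lac plasmid can exceed native levels of a protein as scarce as yours without T7 polymerase, while remaining adjustable with inducer.

First, transform the reporter with each construct and with empty pRSF-1b. Provide the incorporation system and acetyl-lysine for the amber variants, and treat their wild-type comparator alike. MC4100 lacks the native lac operon, so IPTG will not induce a competing β-galactosidase.

Second, grow each at 0, 3, 5, 10 and 15 µM IPTG, with further cultures at 100 and 1000 µM. Wild type may need only the low range, and it may be present even without induction.

Third, take samples at OD600 0.6 and probe them with your antibody, correcting for total protein. Include cells with the intact chromosomal gene to show the reviewer where the native level falls.

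Fourth, use that blot to give every construct its own dose, aiming for equal protein. This is what makes the activities comparable. Amber variants may need the top of the range, and the codon 6 construct may yield nothing detectable even if you can purify it from a DE3 host. Restrict your conclusions to variants of similar abundance.

Fifth, measure reporter activity at the selected doses, pairing each with empty vector at the same IPTG concentration. Check the glutamine and arginine substitutions against the acetylated and unmodified proteins before calling them mimics, because they can behave differently in cells and in binding assays.

I cannot promise particular doses, as experience with this approach covers only one regulator in one vector and host. Should wild type prove undetectable or indifferent to IPTG, subclone behind a host-recognized promoter. Should the reviewer demand native levels or a true off state, build a tightly regulated low-copy or chromosomal version.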